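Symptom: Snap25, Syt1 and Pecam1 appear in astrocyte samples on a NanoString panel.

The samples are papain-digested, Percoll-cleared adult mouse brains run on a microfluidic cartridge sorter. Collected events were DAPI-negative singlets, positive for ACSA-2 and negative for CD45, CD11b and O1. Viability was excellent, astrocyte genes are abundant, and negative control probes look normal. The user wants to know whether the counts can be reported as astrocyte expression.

The usual response is to confirm the gate against a fluorescence-minus-one control, add CD31 to remove endothelium, and rule out neurons because they rarely survive digestion. This leaves the neuronal signal unexplained. The control only marks where background ends, and above it lie both bright astrocytes and ACSA-2-intermediate events carrying neuronal and endothelial RNA. Fragments without nuclei can pass a DAPI gate on any sorter, and hybridization probes count their transcripts too.

To correct the problem, work through these steps.

1. Keep the viability, singlet and exclusion gates. Oligodendrocytes stain weakly for ACSA-2, and myeloid cells can bind the antibody through Fc receptors.
2. Divide the positive events into ACSA-2-high and ACSA-2-intermediate regions.
3. View each region on forward versus side scatter, or your instrument's equivalent channels. Use the difference between their profiles to position the dividing line.
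4. Prepare a pilot with high-only, high-plus-intermediate and unsorted material. Run qPCR for Aldh1l1 and Slc1a2, for Snap25 and Syt1, and for Pecam1 and Tie1. Raise the boundary if either of the last two pairs remains poorly depleted.
5. Collect only the high region from then on, with identical criteria for all groups. This is the decisive change, and it can bring both signals very low without CD31.
6. Check Mog, Pdgfra and Pdgfrb for oligodendrocytes, their precursors and pericytes.
7. For existing samples, divide the intermediate event count by the total collected. See whether that fraction follows contaminant counts or experimental group. Describe these samples as astrocyte-enriched, and validate neuronal or vascular findings independently.

Support for this fix comes from a small set of markers in adult whole brain, so use your pilot to judge the size of the effect on your instrument. Whether the neuronal RNA travels in fragments or intact cells is unsettled. The tighter gate may also sacrifice some dim astrocytes.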